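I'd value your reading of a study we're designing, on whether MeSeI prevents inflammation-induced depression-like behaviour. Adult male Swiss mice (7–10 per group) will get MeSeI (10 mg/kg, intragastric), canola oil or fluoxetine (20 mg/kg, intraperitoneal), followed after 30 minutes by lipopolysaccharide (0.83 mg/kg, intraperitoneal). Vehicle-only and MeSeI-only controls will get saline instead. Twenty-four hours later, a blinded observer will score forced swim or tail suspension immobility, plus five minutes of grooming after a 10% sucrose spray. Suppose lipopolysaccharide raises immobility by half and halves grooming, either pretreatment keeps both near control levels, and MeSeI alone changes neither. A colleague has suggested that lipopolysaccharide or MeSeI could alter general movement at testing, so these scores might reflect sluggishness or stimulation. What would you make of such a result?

Let's follow the effect from injection to score. Lipopolysaccharide triggers a cytokine surge, and for the first several hours the mice are plainly sick and move little. At this dose, that sluggishness has usually largely subsided by 24 hours, while changes in stress coping and self-care persist. Our scores then count time spent struggling or grooming, both of which require movement, so your colleague's question is fair.

Could leftover sluggishness supply the whole effect? We would need enough impairment to halve a low-effort behaviour and raise immobility by half. That would be quite plausible at two to six hours, but is less so a day later. Some residual sickness may contribute, though it is unlikely to dominate.

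Could MeSeI simply stimulate the mice? It would have to remain active more than a day after a single dose, strongly enough to cancel both deficits. We would then expect the MeSeI-only mice to be less immobile too, and there is room for their scores to fall. They are unchanged in both measures, which argues directly against general stimulation. Fluoxetine's matching effect shows that the model responds as expected, although it cannot establish specificity on its own.

We should also ask where along the path MeSeI acts. Because it arrives before the challenge, it could blunt the initial inflammation or act later in the brain. Either would count as prevention, so this limits claims about mechanism and about treating an established state without undermining your question.

We would therefore read the result as good evidence that MeSeI prevents lipopolysaccharide-induced depression-like behaviour in these male mice, with altered general movement an unlikely explanation. A short open-field session just before the behavioural tests would document that cheaply, and we would expect broadly similar activity across groups.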